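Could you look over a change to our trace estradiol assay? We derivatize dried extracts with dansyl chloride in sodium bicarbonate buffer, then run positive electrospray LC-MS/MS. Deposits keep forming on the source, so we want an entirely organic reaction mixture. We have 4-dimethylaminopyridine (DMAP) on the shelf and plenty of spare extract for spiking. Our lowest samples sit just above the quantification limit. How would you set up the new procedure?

I would buy quinuclidine for this. It should give as much dansyl estradiol as your buffer, whereas DMAP is likely to cost you roughly a third, enough to put your lowest samples out of reach. A labeled internal standard cannot bring that signal back. DMAP is useful with the aryl fluoride MPDNP-F, but each reagent needs its own choice of base.

Add dansyl chloride and quinuclidine free base in acetonitrile to the dry residue, with enough base to take up all the HCl formed. Begin with 15 minutes at 60 °C, then adjust base concentration and time in replicate spiked extracts until the signal levels off.

This advice rests on little evidence, so run equal amounts of estradiol with quinuclidine and with buffer, desalting both alike. Calculate 100 × (quinuclidine product area)/(buffer product area), and look for about 100%. Use raw areas, since internal standard ratios conceal losses.

Finally, check suppression by infusing preformed derivative after the column during a reaction blank injection. Send the early-eluting base to waste, and redetermine your quantification limit in matrix.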